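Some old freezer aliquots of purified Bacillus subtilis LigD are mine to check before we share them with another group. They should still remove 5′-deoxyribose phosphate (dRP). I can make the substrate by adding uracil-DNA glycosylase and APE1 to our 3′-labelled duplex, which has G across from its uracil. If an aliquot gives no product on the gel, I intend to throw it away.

I could discard perfectly good enzyme by using a bare lyase buffer. The chemistry works without metal or nucleotide, yet on this gapped DNA LigD shows no release unless it can insert the missing nucleotide. Each test therefore gets both 0.64 mM MnCl₂ and 10 µM dCTP for 30 minutes at 30°C. Even healthy protein removes only about half to two-thirds of the dRP. I'll include sealed strands in that total, correcting for uncut DNA with a tube lacking LigD. No aliquot goes in the bin until I've tested it with both additions.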